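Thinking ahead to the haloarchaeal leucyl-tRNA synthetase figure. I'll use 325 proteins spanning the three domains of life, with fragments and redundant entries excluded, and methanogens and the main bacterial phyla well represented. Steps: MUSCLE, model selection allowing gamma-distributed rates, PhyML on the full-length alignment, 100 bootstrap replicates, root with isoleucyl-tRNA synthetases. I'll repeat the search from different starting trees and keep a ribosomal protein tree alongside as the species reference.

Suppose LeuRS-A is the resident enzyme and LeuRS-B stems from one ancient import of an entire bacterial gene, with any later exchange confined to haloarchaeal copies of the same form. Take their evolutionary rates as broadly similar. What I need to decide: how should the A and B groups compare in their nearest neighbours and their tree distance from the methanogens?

The obvious expectation is two well-separated haloarchaeal groups. LeuRS-A should sit within the euryarchaeal sequences, next to the methanogens that neighbour haloarchaea in the ribosomal protein tree, probably Methanomicrobiales and their relatives. LeuRS-B should form its own clade among the bacteria, nearest the sampled relatives of its donor. With similar rates, the path from B to the methanogens should be much longer than the path from A, because it crosses the deep split between bacterial and archaeal enzymes.

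Could treating the protein as one unit undo this? It would if parts of a sequence had substantially different ancestries, such as a bacterial catalytic domain joined to an archaeal remainder. The full-length tree would then have to compromise, possibly placing the mosaic between its parents. That requires either a partial import or later recombination between forms. Here the entire gene arrived together, and exchange occurs only between A and A or between B and B. Every segment of B is therefore bacterial in origin, and every segment of A is archaeal. Exchange could shuffle the branching order and lower bootstrap values inside each group, so those details may disagree with the ribosomal tree, but it creates no conflict about where either group attaches. Splitting the alignment would only leave fewer sites to answer the same question.

The straightforward expectation holds, and the full-length analysis is suitable for the figure. The age of the import may leave the exact donor phylum uncertain, but A should have methanogen neighbours at a relatively short distance, while B should have bacterial neighbours and lie much farther from the methanogens.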